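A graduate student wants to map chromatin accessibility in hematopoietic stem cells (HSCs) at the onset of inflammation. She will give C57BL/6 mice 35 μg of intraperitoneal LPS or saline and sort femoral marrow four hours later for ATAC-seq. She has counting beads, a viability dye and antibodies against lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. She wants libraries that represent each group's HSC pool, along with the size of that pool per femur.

**Question 1. Would requiring CD201, in place of Sca-1 or alongside it, give her better samples?**

No. The idea is attractive because inflammation can induce Sca-1 on progenitors. Four hours after LPS, however, HSCs have sharply reduced their CD201 RNA and surface protein, while the number in the conventional gate stays about the same. A CD201 requirement would send responding cells to waste, and her treated libraries would describe only those that kept the marker. Her counts would suffer too. If the positive fraction dropped to half its control value, she would record half as many HSCs even with every cell present.

**Question 2. How should she sort and count?**

She should stain a known fraction of each femur's marrow and use identical gates throughout: live singlets, lineage-negative, c-Kit⁺ Sca-1⁺, and finally CD48⁻ CD150⁺. She collects everything in that last gate. For counting, she adds beads to a separate measured aliquot and calculates:

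HSCs per femur = (HSC events ÷ bead events) × beads added ÷ fraction of the femur's marrow in that aliquot.

With a fluorescence-minus-one control defining positivity, she then reports CD201 intensity, the positive percentage, and the positive and negative counts as additional outcomes. She should not treat the negative cells as impurities. From resting mice, they engraft less well and lean myeloid, but can yield several lineages and regenerate both subsets.

**Question 3. How can she check the result, and what are its limits?**

A steady total, with negative cells rising as positive cells fall, indicates a changed phenotype. She should overlay Sca-1 and c-Kit between groups. If these shift and the total changes, counting with and without Sca-1 helps reveal progenitor contamination. A 24-hour group can test for CD201 recovery.

Evidence for the gate's stability is thin and specific to this dose, strain and time, so other conditions need a pilot time course. Claims about functional HSC numbers require transplantation.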